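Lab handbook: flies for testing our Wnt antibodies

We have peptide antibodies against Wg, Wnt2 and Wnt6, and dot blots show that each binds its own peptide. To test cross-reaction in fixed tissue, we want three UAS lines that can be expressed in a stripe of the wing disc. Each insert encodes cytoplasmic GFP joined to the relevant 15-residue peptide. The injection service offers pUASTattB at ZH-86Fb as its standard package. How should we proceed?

A hasty decision based on the gene names would treat these plasmids as lethal and delay the order for a special vector. That concern belongs to active ligands. Untagged Wg, Wnt2, Wnt4, Wnt6 or Wnt10 in pUASTattB can kill injected animals with no driver, probably through background hsp70 expression, and such inserts warrant flanking gypsy insulators from the beginning. Even there, labs have had differing results with Wg, so survival has to be checked construct by construct.

Our inserts carry only 15 residues of each Wnt on a cytoplasmic protein. They cannot make a folded, secreted ligand, so background expression will produce no Wnt signal. Use the standard package.

1. Sequence each insert to confirm that GFP and the peptide are in frame. A frameshift could later look like a failed antibody.
2. Clone all three into pUASTattB and target ZH-86Fb. A shared vector and site make staining easier to compare.
3. Include GFP alone in the same vector. It serves as both an injection control and a negative staining control.
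4. Order the usual 200 to 300 embryos per plasmid at the service's normal DNA concentration and temperature. Nothing in these products calls for gentler conditions.
5. Ask for the numbers of larvae, pupae, fertile adults and founders, so that you can verify that the fusions survive as well as GFP. If all batches hatch badly, have the service review its handling. If survival is good but founders are scarce, inject more.
6. Establish stocks and confirm that homozygotes are healthy without Gal4, as we do for any new transgene.
7. Cross to the stripe driver and confirm GFP fluorescence, which shows that the fusion is made. Then stain every line with every antibody. A stripe that appears with an unmatched peptide, but not with GFP alone, indicates cross-reaction.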